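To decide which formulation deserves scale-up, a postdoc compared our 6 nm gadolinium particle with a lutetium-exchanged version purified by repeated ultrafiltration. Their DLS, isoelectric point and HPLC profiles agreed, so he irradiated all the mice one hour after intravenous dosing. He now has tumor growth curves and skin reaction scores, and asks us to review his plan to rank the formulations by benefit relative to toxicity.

The ranking depends on whether one hour suits both formulations, which those profiles cannot establish. Reprocessing may enlarge the average particle by a nanometer or two unnoticed by DLS, enough to slow renal elimination. A good candidate irradiated while still circulating could then look needlessly toxic. This mechanism is not firmly established, so he should test it before choosing.

He should obtain paired Taylor dispersion traces with ICP-MS detection and separate out fragments by Gaussian fitting. Diffusivity is D = r²t/(24σ²), using capillary radius r, mean arrival time t and temporal variance σ². Diameter is kT/(3πηD), with kT the thermal energy and η the viscosity.

Above all, he needs each formulation's metal levels in blood, tumor, skin, muscle, kidney, liver and spleen at 1, 4 and 24 hours and 7 days, from at least three mice per point at the treatment dose. Each should then be irradiated when its blood and normal tissue levels are down and tumor retention remains strong. If those times differ, he should also compare both at shared intervals before attributing any difference to lutetium.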